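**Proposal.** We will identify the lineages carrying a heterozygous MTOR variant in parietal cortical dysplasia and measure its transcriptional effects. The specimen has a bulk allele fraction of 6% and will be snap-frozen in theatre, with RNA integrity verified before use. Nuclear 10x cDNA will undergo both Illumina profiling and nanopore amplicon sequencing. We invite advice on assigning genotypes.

**Review.** Degraded surgical tissue is the usual worry, but your freezing and integrity check address it. My concern is the calling of a minority state across thousands of observations, where even a small error rate in the majority can manufacture many positives. In plant families, some genotyping programs report abundant variants at sites that never vary, despite demanding quality cutoffs, probably because they disregard base qualities.

Your noncarrier nuclei are the equivalent of those sites. Barcode-matched consensus calls can label implausibly many nuclei mutant, perhaps owing to chimeras or tag errors, and you could report lineages that are actually unaffected.

Please specify two separately genotyped sets. The permissive set needs a matching barcode, while the strict set also needs that nucleus's unique molecular identifier to appear in the Illumina MTOR reads. Report both against the expected 6–12% mutant. Base lineage claims solely on strict calls, and confine permissive calls to expression comparisons within those lineages. Do not automatically remove mutant microglia that survive strict calling. The field is divided on them, so first check DNA, ideally from single nuclei.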